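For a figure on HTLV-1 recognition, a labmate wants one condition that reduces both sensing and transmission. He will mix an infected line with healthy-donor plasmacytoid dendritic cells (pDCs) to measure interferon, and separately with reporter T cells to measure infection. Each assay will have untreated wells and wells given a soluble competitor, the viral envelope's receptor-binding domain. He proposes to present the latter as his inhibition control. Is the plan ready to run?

Yes, it is. Soluble competitors cause trouble in these cultures when their effect is assumed from attachment chemistry or borrowed from free virus. Heparin at 50 U/mL raises pDC contacts and interferon without detectably changing transmission. VEGF165 reduces free-virion binding to T cells, but does not reduce binding, interferon or transmission with infected cells. Neither would give him the control he wants.

His reagent, however, is the receptor-binding domain, which lowers binding, interferon and transmission when the virus comes from infected cells. It is the very control against which an uncertain competitor would be judged. He is also reading infection directly in reporter cells, so no claim about transmission rests on interferon. The choice holds whatever the explanation for heparin's behavior turns out to be.

He does not need to add conjugate imaging or a panel of other competitors to justify it. He should run the experiment as written, compare treated and untreated interferon within each donor, and report the reduction in each assay.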